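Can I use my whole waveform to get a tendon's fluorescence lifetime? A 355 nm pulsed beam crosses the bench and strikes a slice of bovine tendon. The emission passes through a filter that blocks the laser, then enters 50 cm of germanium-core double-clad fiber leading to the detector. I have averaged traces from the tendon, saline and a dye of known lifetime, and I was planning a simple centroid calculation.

Yes, go ahead with the centroid of the full pulse, and keep the fiber you have.

This type of fiber needs extra care when it carries the ultraviolet excitation as well as the emission. With cladding launch, it then produces a burst of fluorescence near its input, which pulls the centroid early unless there is enough fiber to separate it from the sample pulse. Your excitation travels through air and is blocked before the fiber, so it cannot excite that burst. Your 50 cm adds a fixed delay that calibration removes.

Subtract the constant baseline, and calculate the centroid C = ΣtI(t)/ΣI(t), where I(t) is the signal at time t. Include the complete rise and five to seven lifetimes of decay. Do the same for the dye, recorded with identical optics and settings, and subtract its known lifetime to obtain the instrument delay t₀. The tendon's intensity-weighted mean lifetime is then C − t₀. As with any lifetime measurement, look over the saline trace for stray light and verify the calibration with a second standard.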